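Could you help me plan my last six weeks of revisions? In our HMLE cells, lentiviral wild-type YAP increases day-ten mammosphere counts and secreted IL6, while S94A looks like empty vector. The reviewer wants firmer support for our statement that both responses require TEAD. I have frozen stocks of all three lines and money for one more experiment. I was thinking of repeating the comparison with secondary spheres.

Spend the money on TEAD depletion. S94A also loosens YAP's association with SRF, another transcription factor, so it can eliminate sphere and IL6 responses even where removing TEAD increases them. Secondary spheres would inherit that ambiguity.

Thaw the vector and wild-type lines, and give each either control shRNA or shRNA covering every expressed TEAD. Proceed once CYR61 and ANKRD1 are down. For spheres and IL6 separately, divide YAP's gain over vector after knockdown by its gain in controls. Keep your statement if the ratio approaches zero in healthy cells. Withdraw it if the ratio approaches or exceeds one.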